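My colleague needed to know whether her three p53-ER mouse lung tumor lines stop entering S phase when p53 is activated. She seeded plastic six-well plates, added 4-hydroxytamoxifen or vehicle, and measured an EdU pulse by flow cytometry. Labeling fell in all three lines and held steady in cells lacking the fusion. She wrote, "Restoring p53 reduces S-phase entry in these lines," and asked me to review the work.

Her conclusion stands. Plastic can mislead when the question is whether p53 kills tumor cells, because apoptosis that occurs in Matrigel and in mice may be missing from monolayers. She asked only about arrest, which monolayers detect adequately, and her fusion-free control addresses drug effects.

She should plot each line's EdU-positive fraction against vehicle, state the culture conditions, and proceed. Evidence for the format effect on death is mixed across labs, so anyone later asking about killing should test gels and monolayers together. Her present claim needs no further experiment.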